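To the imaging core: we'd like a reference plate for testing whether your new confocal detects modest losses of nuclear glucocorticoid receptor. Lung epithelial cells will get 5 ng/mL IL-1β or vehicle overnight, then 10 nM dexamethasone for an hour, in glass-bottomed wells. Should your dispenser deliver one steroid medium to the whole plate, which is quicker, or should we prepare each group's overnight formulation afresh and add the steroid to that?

Please take the second route. The single reservoir would remove the treatment an hour before you measure its consequence. That assumes that a state which is slow to build is also slow to disappear, but onset doesn't tell you about recovery, and some effects last only while their stimulus does.

Here, the dispenser would take away the IL-1β. Your supposedly dim wells would probably be about as bright as the controls, and we might fail a perfectly good microscope for missing a difference that was hardly there.

In the lung line where this is known, nuclear receptor falls by about 30% when overnight IL-1β continues through the steroid hour. Neither pretreatment alone nor simultaneous addition alone gives a clear fall, and nobody knows why. So supply two challenge media, both with 10 nM dexamethasone and one with 5 ng/mL IL-1β, and we'll change all wells identically. Confirm the difference on your established microscope, expecting roughly 70% of the steroid-only signal, before using the plate as a standard.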